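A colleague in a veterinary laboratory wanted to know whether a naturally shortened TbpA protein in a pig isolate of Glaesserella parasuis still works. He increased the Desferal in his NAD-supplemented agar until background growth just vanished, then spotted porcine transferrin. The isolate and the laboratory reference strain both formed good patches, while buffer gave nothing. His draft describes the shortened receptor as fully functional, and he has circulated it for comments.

The draft's conclusion goes beyond these plates, since nobody has checked what a dead receptor would look like on them. Near the point where background disappears, transferrin can still nourish bacteria by other routes. The likely source is iron released at the spot, which a buffer control cannot reveal.

The essential addition is a known tbpA deletion in the reference background. He should step up the Desferal and locate the span over which that deletion yields no patch while the reference strain stays robust. He must find this span himself, as values for Moraxella may not suit his organism or agar.

He should then compare all three strains at its lower and upper limits. Suspending each patch in 1 ml of buffered saline and measuring OD600, with five or six replicates, will make the comparison quantitative.

Growth where the deletion fails would support a working receptor, and deleting the isolate's own tbpA would test that attribution. Failure only at the upper limit would not establish a receptor defect, because differences in accessory genes can have that effect.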